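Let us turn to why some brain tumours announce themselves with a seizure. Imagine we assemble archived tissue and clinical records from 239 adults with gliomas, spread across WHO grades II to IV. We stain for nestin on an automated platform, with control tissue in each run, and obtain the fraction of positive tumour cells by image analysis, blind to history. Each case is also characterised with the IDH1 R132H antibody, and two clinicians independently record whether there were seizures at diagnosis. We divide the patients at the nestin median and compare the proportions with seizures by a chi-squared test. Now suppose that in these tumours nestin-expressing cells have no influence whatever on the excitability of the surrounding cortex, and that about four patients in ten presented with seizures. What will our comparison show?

Nestin marks immature neural cells, and in gliomas its staining tends to rise with grade, being most extensive in IDH-wild-type glioblastoma. Seizures at presentation run the other way, being commonest in slow-growing, lower-grade, IDH-mutant tumours. When we split at the nestin median, we therefore also sort our patients largely by tumour type.

Could that imbalance be large enough to mislead us? Roughly two thirds or more of patients with low-grade gliomas present with seizures, against about a quarter of those with glioblastoma. Even if imperfect sorting left us with 50% in the low-nestin half and 30% in the high-nestin half, about 120 patients per group would give a chi-squared near 10 and a p value around 0.002. Blinding and automated staining cannot remove this difference, because it is really present in the patients.

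We should thus expect significantly fewer seizures in the high-nestin group, although nestin-expressing cells do nothing to the cortex. Once we compare patients within the same grade and IDH status, the association should shrink greatly or disappear.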